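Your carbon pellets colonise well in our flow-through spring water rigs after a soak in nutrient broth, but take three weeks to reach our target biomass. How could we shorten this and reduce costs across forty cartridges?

If the pellets are activated carbon, try sucrose instead of broth. It is cheap, stays adsorbed and can give several times more biofilm, while flowing water continually supplies nitrogen and phosphorus. Shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, rinse briefly and run once-through. Biomass should peak around day eight, then decline, so use cartridges promptly. The advantage is uncertain under recirculation or in water almost devoid of either nutrient. Add about 10 to 20 µg/L phosphate phosphorus if yours has little.

Seeding can also save time. Mix about 10% freshly colonised, wet pellets through the new ones, recirculate aerated spring water for 24 to 48 hours, then start normal flow. One shared tank can seed all forty evenly, provided they need not be independent communities.

If growth is still short of carbon, dosing sodium acetate at 0.5 to 1 mg C/L from one pump into a shared manifold is cheap and lasts throughout. Keep effluent oxygen above 2 to 3 mg/L, and stop dosing several days before use, checking that biomass holds.

Before converting everything, compare your current soak, sucrose, plain pellets, seeding alone and seeding plus acetate, using three flowing cartridges each and measuring biomass twice weekly. Closed flasks run out of minerals and misleadingly favour broth. If plain pellets keep pace, drop the soak. If your spring is cold, warming the recirculation stage to about 20 °C and extending it to a week should also help, although warming and feeding both shift the community.

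Should growth remain slow, keep a nursery bed running on the rigs' overflow, so colonised pellets are ready whenever you fill cartridges.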